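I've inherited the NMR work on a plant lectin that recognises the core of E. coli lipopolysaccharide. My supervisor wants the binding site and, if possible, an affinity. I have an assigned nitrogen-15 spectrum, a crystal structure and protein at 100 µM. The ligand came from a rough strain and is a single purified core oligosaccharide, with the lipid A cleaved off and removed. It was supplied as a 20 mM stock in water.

The usual approach is to add molar equivalents and fit the peak movements, and its weakness is that it assumes everything added is available to bind. Intact rough LPS can break that assumption. Its lipid A drives aggregation, little may reach the protein, and a binder can look inactive. With that ligand I would switch to smooth LPS for better dispersal, dose by mass and give up on a Kd.

My ligand, though, has had its lipid A removed. It is a water-soluble sugar with no acyl chains to build micelles, so its rough origin is irrelevant and its molar concentration is meaningful. An ordinary titration is right.

1. I'll put the sugar and lectin in identical buffer and check the pH, so that additions don't move peaks by themselves.

2. I'll record the free protein, then spectra at 0.25, 0.5, 1, 2, 5, 10 and 20 equivalents, accounting for dilution. Lectins often bind weakly, so I may need further points to approach a plateau.

3. I'll follow positions and intensities. Peaks that travel steadily indicate fast exchange, while any that broaden or split need separate treatment.

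4. For each amide I'll calculate √(ΔδH² + (0.14ΔδN)²) and mark those above twice the standard deviation of the set.

5. I'll display the marked residues on the structure, including any partner subunits, and check that they form one patch.

6. For peaks in fast exchange, I'll fit a shared Kd using Δδ = Δδmax × [(P + L + Kd) − √((P + L + Kd)² − 4PL)]/(2P), where P and L are the total site and sugar concentrations. I'll inspect the residuals and report the value only if the curves bend enough to constrain it.

The result will describe binding to the free core sugar. I can book the spectrometer and use the stock I was given.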